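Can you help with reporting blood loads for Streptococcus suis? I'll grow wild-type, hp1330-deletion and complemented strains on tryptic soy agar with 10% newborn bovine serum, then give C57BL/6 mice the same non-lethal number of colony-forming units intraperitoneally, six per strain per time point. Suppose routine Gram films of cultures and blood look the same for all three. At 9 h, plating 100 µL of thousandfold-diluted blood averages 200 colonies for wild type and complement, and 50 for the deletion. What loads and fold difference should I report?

The straightforward calculation divides the colony count by the volume plated and multiplies by the dilution. For wild type and complement, 200 colonies from 0.1 mL of a thousandfold dilution gives 2 × 10⁶ CFU/mL of blood. For the deletion, 50 colonies gives 5 × 10⁵ CFU/mL. Both counts are in a range that can be read reliably.

What could undo the comparison is that streptococci grow in chains, and a whole chain produces one colony. If the deletion lengthened the chains, a dose matched by CFU would contain more mutant cocci, and each colony recovered from blood would also stand for more cells. A lower count might then reflect how the cells were grouped.

To account for your result, though, the mutant's chains in blood would have to be about four times as long as those of the other strains, for example eight cocci where the others have two. A change of that size is obvious on a routine Gram film. Your films look alike in the cultures, which covers the doses, and in the blood, which covers the recovered counts. A difference subtle enough to escape notice would shift the ratio only slightly, and any chaining that the strains share cancels out of it. The complemented strain's return to the wild-type level also ties the reduction to hp1330.

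Calculate a load for each mouse, show all six values per strain with their spread, and run the statistical comparison on log-transformed loads.

The direct reading holds. Report mean loads at 9 h of **2 × 10⁶ CFU/mL for wild type and complement and 5 × 10⁵ CFU/mL for the deletion, a fourfold reduction** (75%, or about 0.6 log₁₀).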